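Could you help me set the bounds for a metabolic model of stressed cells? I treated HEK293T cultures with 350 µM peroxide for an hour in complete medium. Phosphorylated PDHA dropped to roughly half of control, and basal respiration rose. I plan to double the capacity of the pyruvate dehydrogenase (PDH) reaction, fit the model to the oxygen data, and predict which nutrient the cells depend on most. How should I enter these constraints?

Hold off on raising that bound, because PDH capacity has most likely decreased. Reversible oxidation of three DLAT cysteines can inhibit the complex despite PDHA dephosphorylation, while glutamine supports the extra respiration. Your model could credit that oxygen to glucose and predict the wrong nutrient.

1. Assay PDH in mitochondria isolated with phosphatase inhibitors, using your original cell density and timing. Leave out reductants, which could restore the lost activity.

2. Set the stressed bound to the control bound multiplied by treated activity divided by control activity, with both activities normalized to protein.

3. Check the direction with a carbon-13 glucose pulse of five to ten minutes. The ratio of labeled citrate to labeled pyruvate should fall.

4. Allow glutamine uptake to vary, and fit respiration measured with and without glutaminase inhibition.

While you wait for those data, explore a range of reduced PDH capacities alongside an unchanged case, and label the predictions provisional. Other groups' findings are inconsistent, so your measured ratio should determine the final constraint.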